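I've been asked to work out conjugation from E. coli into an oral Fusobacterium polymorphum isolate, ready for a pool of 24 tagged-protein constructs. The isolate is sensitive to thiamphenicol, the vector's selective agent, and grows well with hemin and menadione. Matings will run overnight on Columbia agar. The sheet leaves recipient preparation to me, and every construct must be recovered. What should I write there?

Natural resistance would normally be the first concern with a new isolate, but this one is sensitive to the selection.

My real difficulty is having to pick a treatment by precedent from other organisms. What primes one species to receive plasmids can leave the next unchanged, and if transfer is infrequent, the wrong pick costs library members.

By reflex I'd write "heat shock". If that did nothing here, I'd get a thin, incomplete collection and might report that the isolate can't support pooled work. A close relative gives me cause for doubt. F. animalis gains nothing significant from 15 minutes at 42°C, yet becomes about four times as efficient after ethanol. With just one strain behind that, and no explanation, I can use it only to choose what to test.

So the sheet will begin with a pilot. On three separate days I'll split a culture into an untreated portion, a heated portion, and one given 12% (vol/vol) ethanol for 15 minutes. The ethanol gets washed away before any donor goes in. I'll plate for viability before and after, lower the dose if many cells die, and judge by colonies per mating alongside colonies per recipient.

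Borrowing the untreated F. animalis range of 10^-8 to 10^-7 as a guess, I'll put 5 × 10^9 cells in each portion. The real pool needs 24 × ln(480), about 150, independent transconjugants, so I'll calculate its input from the best condition's measured rate and add a margin.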